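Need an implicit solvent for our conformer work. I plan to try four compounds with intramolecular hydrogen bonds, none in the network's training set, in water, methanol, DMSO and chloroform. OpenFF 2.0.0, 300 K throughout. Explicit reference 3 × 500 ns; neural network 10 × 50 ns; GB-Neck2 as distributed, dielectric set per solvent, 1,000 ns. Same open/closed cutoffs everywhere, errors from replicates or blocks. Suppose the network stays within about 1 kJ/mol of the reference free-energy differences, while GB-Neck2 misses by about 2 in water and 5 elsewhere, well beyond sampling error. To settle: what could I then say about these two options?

The network reproduces explicit-solvent open/closed equilibria better than stock GB-Neck2 for these compounds, and is the one to use for similar conformer work. At 300 K, errors of 1, 2 and 5 kJ/mol mean population ratios off by about 1.5-, 2- and 7-fold. The compounds are unseen, the force field and cutoffs are shared, and the gaps exceed sampling error.

Is GB-Neck2's tuning for water unfair? It may explain some of the larger misses elsewhere, which would matter for a claim about continuum models in general. But I'm choosing between two available tools, and GB-Neck2 as distributed is what I'd actually run. It also loses in water. Go with the network.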